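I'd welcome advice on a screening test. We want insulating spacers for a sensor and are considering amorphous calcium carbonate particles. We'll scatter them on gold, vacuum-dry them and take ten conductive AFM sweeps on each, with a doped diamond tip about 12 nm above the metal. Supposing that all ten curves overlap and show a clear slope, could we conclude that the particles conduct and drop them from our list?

You would be blaming an object for all the current in a very small gap that it happens to occupy. That inference fails wherever the apparatus would pass a similar current with a good insulator in the same position. Overlapping curves don't help, because an artefact can be perfectly steady.

Your gap is the 12 nm from tip to gold. Tunnelling can't bridge it, but on some instruments leakage makes insulators and conductors hard to tell apart up to about 20 nm, even after drying. On others, a few nanometres of material stops the current. Neither the mechanism nor the disagreement is understood. You might therefore discard a usable spacer because of your microscope. Taken alone, those curves would establish neither conduction nor insulation.

Find out how your own setup behaves by running vaterite as a known insulator and gold particles as a known conductor, at heights bracketing 12 nm. Use the same substrate, diamond tip type and settings. Graph the low-bias slope against actual contact height. If vaterite is already at the noise by 12 nm while gold is high, you can assign the slope to your particles. Otherwise, record that the current could not be separated from leakage, and test a continuous piece thick enough to clear the cutoff before deciding.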